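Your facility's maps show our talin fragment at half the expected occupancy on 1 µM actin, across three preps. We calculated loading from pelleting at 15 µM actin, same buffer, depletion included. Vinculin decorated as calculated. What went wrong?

Most likely pelleting at 15 µM actin overpredicted talin's binding at 1 µM. The fitted Kd and Bmax are apparent constants and may not transfer, even with depletion included. Every prep would share that error, and it can affect one protein but spare another.

Also, if 15 µM actin is well above the Kd, binding is nearly stoichiometric and the fit barely constrains it. At 1 µM that matters: with 2 µM talin, Kds of 0.2 and 2 µM give about 85% and 44% occupancy. Vinculin may simply have been nearer saturation.

To check, repeat the pelleting at 1 µM actin with 1 to 30 µM talin and talin-only controls, using 200 µl reactions for measurable pellets. Then load grids at a concentration on the plateau.

If pelleting shows good occupancy at your original loading, suspect loss during blotting, and apply talin again on the grid just before plunging. We can also run focused classification on the existing data, since patchy or flexible binding weakens averaged density.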